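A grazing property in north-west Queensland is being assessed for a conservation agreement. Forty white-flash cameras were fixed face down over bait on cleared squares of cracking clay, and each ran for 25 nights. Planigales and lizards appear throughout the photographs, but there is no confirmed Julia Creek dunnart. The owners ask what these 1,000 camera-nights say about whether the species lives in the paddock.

Begin with one station on one night. A record requires that a dunnart is nearby, that it then approaches, and that it then leaves an identifiable image. The nightly probability p is the product of those three chances. Other animals show that the equipment can take pictures, but they reveal nothing about the dunnart's willingness to approach. Neither does success with other dunnarts.

It follows that p must come from this species and this setup at occupied sites. If such data are lacking, alternate cameras and box traps on occupied grids, removing camera bait during trapping. Count k independent detections, separating camera events by ten-minute gaps, over T working nights. Then p = k/T for each method.

One night fails with probability 1 − p, so n independent nights all fail with probability (1 − p)^n. The chance of at least one detection is therefore P = 1 − (1 − p)^n. Setting P to a desired value C and taking logarithms gives n = ln(1 − C)/ln(1 − p).

In round terms, expect p near 0.0005 for these cameras and ten times that for box traps. This difference dominates the answer: 1,000 nights gives about 40% with cameras and 99% with traps.

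Because k is a small count, repeat the calculation with its Poisson confidence limits, and again with ambiguous images included. We also assumed constant, independent detection, so recaptures, patchiness or a sparser population make P optimistic.

The owners should be told that P is roughly 40% and that the survey establishes neither absence nor scarcity. Recommend box trapping spread over several sites and sessions, unless abundant rats are filling traps, which may reverse the ranking. The guide rates have a narrow basis, exclude infrared and drift-fence setups, and are not consistently matched elsewhere, so verify them on occupied ground locally.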